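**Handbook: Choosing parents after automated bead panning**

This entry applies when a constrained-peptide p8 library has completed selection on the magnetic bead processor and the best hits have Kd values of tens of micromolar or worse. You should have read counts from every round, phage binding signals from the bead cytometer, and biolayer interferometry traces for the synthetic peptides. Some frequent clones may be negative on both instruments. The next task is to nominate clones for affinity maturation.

1. Provisionally keep early-enriching, dominant clones beside the best confirmed binder. Avidity can select binding that both instruments miss, and such clones may mature further.
2. Try competition with a confirmed peptide, since inhibition suggests overlapping sites.
3. Pan single-position NNK variants of all non-cysteine residues with and without target. Growth artifacts remain possible, so reject candidates whose recovery and preferences are unchanged.
4. Fix the binding loops and randomize untouched loops separately to seek additional contacts.
5. Stay on p8 until binding improves, because monovalent p3 can lose weak binders.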